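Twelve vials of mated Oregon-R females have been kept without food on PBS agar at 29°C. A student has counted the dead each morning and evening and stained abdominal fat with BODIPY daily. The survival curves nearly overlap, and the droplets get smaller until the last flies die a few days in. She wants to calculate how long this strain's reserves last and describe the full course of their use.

Repeat the experiment on the holidic diet's mineral base. One litre needs 20 g autoclaved agar, supplemented at 60°C with sterile buffer (1 g NaHCO₃, 3 g KH₂PO₄, 3 mL glacial acetic acid) and separate stocks supplying 250 mg MgSO₄, 250 mg CaCl₂·6H₂O, 25 mg ZnSO₄·7H₂O, 25 mg FeSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Cross-check these against the standard formulation.

To see why, let R be when reserves would fail and M when other stresses on that medium would kill. Counts record

T = min(R, M), so T ≤ R.

PBS can put M days before R. Replication only sharpens T, and droplets shrink whichever limit comes first. Approaching R therefore requires postponing M. With the mineral base, the longest survival approaches ten days, so day-seven dissections can reveal oenocytes losing the lipid they first accumulated.

Support is limited, so run PBS, water and acetate-free mineral agar concurrently. Even the longest T remains a lower bound until triglyceride and glycogen prove depleted near death.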